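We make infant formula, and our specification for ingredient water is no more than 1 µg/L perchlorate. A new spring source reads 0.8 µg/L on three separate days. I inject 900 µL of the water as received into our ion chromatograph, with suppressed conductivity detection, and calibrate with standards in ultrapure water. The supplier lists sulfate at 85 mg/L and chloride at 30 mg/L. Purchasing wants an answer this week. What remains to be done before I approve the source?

Hold the approval, because that water is probably over specification. In large injections, perchlorate elutes on the tail of the common anions and can read a third to a half low at this level. The error repeats faithfully from day to day.

Spike a perchlorate-free water of similar mineral content at 1 µg/L and inject 900 µL. Recovery is its peak area divided by that of a 1 µg/L ultrapure standard. Divide your reading by this fraction: any recovery below 0.8 puts you over the limit. Laboratories do not all see the same loss, so make this check yourself. A high spike would look misleadingly good.

Next, try smaller injections, seeking 85–115% recovery while still quantifying 1 µg/L. Failing that, remove sulfate, chloride and carbonate with barium/silver/hydrogen-form cartridges, treating blanks and low spikes alike. Cleanup needs its own validation this low. Have the source confirmed by mass spectrometry or matrix-matched calibration before purchasing commits to it.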